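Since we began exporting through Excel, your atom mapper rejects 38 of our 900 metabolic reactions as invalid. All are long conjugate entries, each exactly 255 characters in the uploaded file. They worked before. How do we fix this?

Those 38 reactions have almost certainly been cut off at 255 characters during the Excel step, leaving incomplete strings that the mapper can't parse. The missing text has to come from your original data.

The simplest fix is to export directly from the source to CSV or plain text and upload that without passing it through Excel. If you need to keep edits made in the spreadsheet, join the full reactions back on by ID.

Excel cells can hold 32,767 characters, so the limit comes from a particular import or export step. Use LEN on one affected cell to find which:

- If it returns more than 255, the export is responsible. Save as CSV UTF-8, avoiding older formats and any export macro or add-in.
- If it returns 255, the text was cut on the way in. Reimport through Data, From Text/CSV, with the column set to Text, and change any upstream 255-character database field to long text.
- If the cell is intact and another program reads the workbook, its driver may be guessing the column width from the first few rows. Give it the CSV instead.

Before resubmitting, compare all 900 strings with the originals. A truncated reaction can occasionally still parse, so also rerun any accepted entry that is exactly 255 characters long.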